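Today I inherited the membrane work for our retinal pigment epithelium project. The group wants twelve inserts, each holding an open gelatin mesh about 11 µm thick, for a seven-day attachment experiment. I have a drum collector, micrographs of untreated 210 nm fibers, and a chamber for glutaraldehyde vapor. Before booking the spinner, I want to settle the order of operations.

That chamber will be humid enough to fuse bare gelatin. A supporting ring would not stop that, and a weaker solution would not give me seven days. I therefore need to lay down about 175 µm of polyvinylpyrrolidone (PVP) fibers and spin the gelatin over them.

My instinct says damp PVP will run into the pores. However, it should form a film beneath the gelatin, apparently taking up water while the fibers above hold their shape. A glassy underside is no reason for me to change chemistry.

After desiccating the stack, I will close it in the chamber over 25% glutaraldehyde for 90 minutes, at room temperature in the hood. I will clamp it dry, gelatin side up, without flexing it. Only then can I dissolve the backing, quench for four hours in 2 M glycine, wash twice in buffered saline, and move to medium.

Since the mechanism is unproven, I will also treat one bare mat and measure about 100 fibers from each preparation before and after exposure.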